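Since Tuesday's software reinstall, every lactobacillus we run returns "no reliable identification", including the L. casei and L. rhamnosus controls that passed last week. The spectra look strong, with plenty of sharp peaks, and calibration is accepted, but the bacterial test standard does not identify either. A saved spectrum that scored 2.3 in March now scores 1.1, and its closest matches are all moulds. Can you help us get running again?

Most likely the software is searching only the filamentous fungi library, because the reinstall left the bacterial library unselected or missing. Your March spectrum hasn't changed, so its new score points to the analysis rather than the instrument or sample preparation. Calibration still passes because it uses a separate list of reference masses.

First, open the library selection in your identification method, select the main bacterial library and reclassify the March spectrum. A score near 2.3 confirms the fix. Save that as the default, checking both the routine and offline programs.

If the bacterial library is absent, empty or locked, it needs reinstalling or its licence reactivating. Back up your data and any custom libraries first, then ask the supplier for the version shown on last week's reports. In-house entries may need restoring separately.

If it is selected and contains lactobacilli but scores stay low, restore the standard preprocessing and identification methods. Failing that, send support the March spectrum with its old and new reports and request a remote session.

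Meanwhile, you can keep acquiring spectra and have another lab with the same system classify urgent ones. Once the test standard and both controls pass, reclassify everything run since Tuesday and review any results issued. You shouldn't need to respot anything.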